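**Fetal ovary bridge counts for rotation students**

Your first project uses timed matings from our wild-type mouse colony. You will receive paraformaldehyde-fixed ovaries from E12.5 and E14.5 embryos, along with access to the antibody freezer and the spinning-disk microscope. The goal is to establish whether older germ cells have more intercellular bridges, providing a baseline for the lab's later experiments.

Newcomers usually count TEX14 rings, but TEX14 accumulates slowly, so unchanged connectivity can appear to nearly double.

1. Stain RacGAP, TEX14 and DDX4 together, because RacGAP also reveals young bridges.
2. Tally RacGAP rings linking germ cells with TEX14 concealed, because requiring it loses about half at E12.5 but few at E14.5.
3. Divide by germ-cell number in the same volume, so that ages are comparable.
4. Record separately what fraction has any TEX14, because this measures maturity. Do so at each age, as the proportions above are provisional.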